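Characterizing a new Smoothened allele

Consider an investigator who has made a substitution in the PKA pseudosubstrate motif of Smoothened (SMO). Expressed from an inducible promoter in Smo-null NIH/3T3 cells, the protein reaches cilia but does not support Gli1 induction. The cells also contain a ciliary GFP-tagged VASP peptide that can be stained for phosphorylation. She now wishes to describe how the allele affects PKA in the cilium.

Transcription and reporter suppression must be treated as separate properties. Although a Gli1-defective allele might seem certain to leave phospho-VASP high, W622A/R632A/R633A still lowers it, for reasons that remain unknown. The appropriate control for impaired suppression is A635S, which supplies a serine intended to make the motif a true substrate. Its signal need not reach the null level.

1. Culture the new line beside null, wild-type and A635S cells. Match ciliary SMO abundance, because excess protein could conceal a partial defect.
2. Apply 100 nM SAG for 24 hours, and collect Gli1 samples from parallel wells.
3. Before fixation, add forskolin for 15 minutes, starting at 100 nM and aiming for an intermediate, H89-sensitive response.
4. Calculate (ciliary phospho-VASP − local background)/(ciliary GFP − local background), and average within each biological replicate.
5. State both outcomes, even when they conflict. A low ratio establishes neither normal PKA binding nor an active pathway.

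These expectations rest on limited work with tagged SMO in fibroblasts, and findings elsewhere are inconsistent. Confirm the controls' behavior before interpreting a new allele.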